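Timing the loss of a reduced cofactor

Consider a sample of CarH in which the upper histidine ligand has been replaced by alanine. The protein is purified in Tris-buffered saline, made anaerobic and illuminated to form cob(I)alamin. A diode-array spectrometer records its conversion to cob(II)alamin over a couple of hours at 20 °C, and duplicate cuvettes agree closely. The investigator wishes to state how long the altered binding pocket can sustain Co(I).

Transfer the protein into phosphate before assigning it a lifetime. Tris hastens the conversion of CarH-bound Co(I) to Co(II), so even closely agreeing duplicates underestimate what the pocket can sustain. A suitable starting buffer is 50 mM sodium phosphate with 100 mM NaCl at pH 7.5. Dialyse or desalt thoroughly, as simple dilution carries Tris over.

Measure phosphate and Tris samples in parallel, holding pH, ionic strength, temperature, degassing and illumination constant. Monitor Co(I) at 388 nm and Co(II) at 475 nm. An exponential decay is fitted to A(t) = A∞ + ΔA·exp(−kt), giving a half-life of ln(2)/k. Where rates differ, titrate Tris into phosphate and look for acceleration.

EPR of samples frozen at intervals should show Co(II) accumulating. Its persistence argues against appreciable air entry, which would yield Co(III), but does not exclude trace oxygen.

The buffer effect is sparsely documented and its mechanism unsettled, so its size must be measured. Report buffer, concentration, pH and temperature, and regard the phosphate half-life as a lower bound.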